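A hasty reader would take a strong reporter signal in cotton seedlings to mean that a promoter is naturally active. However, the bacteria that deliver the reporter also switch on wound genes. With a wound-responsive promoter, part of the signal may be the plant's answer to infection.

Cell biologists face a related difficulty when they stall ribosomes with drugs to preserve contacts with a regulatory protein. Harsh treatment can diminish those contacts, probably by triggering a stress response. Both methods risk recording a reaction to the setup as a property of the cell.

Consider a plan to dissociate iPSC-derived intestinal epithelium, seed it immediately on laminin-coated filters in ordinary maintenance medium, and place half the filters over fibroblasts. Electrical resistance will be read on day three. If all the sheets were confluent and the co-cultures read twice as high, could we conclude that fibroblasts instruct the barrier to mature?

Dissociation occupies the position of the infection or the drug, and the monoculture is the supposedly normal state. Whereas wound activity rises under stress, a constructive task such as sealing a sheet is likely to suffer. The fibroblasts might merely be helping injured cells, so maturation would be unproven.

For intestinal cells this is a suspicion. In iPSC-derived brain endothelium, omitting the ROCK inhibitor Y-27632 at replating can halve resistance even in fresh, confluent cultures, and pericytes recover the loss. Those cells should always receive 10 µM for the first 24 hours. Try that treatment here, plating with and without it, and withdraw it before dividing each group between fibroblasts and empty wells. A gain confined to untreated cells, ending near the treated monoculture, would indicate rescue. A gain above a high, stable treated control would support enhancement.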